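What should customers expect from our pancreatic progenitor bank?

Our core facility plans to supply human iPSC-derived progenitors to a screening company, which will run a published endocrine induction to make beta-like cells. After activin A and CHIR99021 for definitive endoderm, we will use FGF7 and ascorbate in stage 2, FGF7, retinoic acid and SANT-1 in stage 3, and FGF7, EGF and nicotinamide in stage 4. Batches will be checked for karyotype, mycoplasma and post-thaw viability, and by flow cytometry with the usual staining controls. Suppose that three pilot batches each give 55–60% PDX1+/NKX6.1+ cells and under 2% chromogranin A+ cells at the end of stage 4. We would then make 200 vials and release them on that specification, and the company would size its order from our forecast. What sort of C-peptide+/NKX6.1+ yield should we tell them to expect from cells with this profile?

Your specification describes what the cells express at the end of stage 4, while the company is buying what they can become after thawing and several more stages. PDX1 and NKX6.1 identify pancreatic progenitors, but they do not measure how readily those cells will switch on NEUROG3 and complete a beta cell program.

Several ordinary problems are covered. Your staining controls make a flow artifact unlikely, and karyotype, mycoplasma and viability testing should catch grossly defective batches. Low chromogranin A argues against much premature endocrine differentiation, which tends to give polyhormonal cells. However, it would look equally low in cells that are poised to differentiate and cells that are reluctant to do so. Three matching pilots would show that your process is consistent without distinguishing between those states.

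That matters because the route to the progenitor can influence its later behavior. EGF and nicotinamide favor an NKX6.1-positive population, but a recipe that raises this marker need not raise endocrine competence with it. Your stages also contain no BMP inhibitor or PKC activator, which the company's protocol may have used to prepare its own starting cells. Two populations with the same flow profile could thus respond quite differently, with some cells remaining progenitors or becoming ductal or enterochromaffin-like. The published yield belongs to the whole published process, including its cell line, and borrowing it risks a substantial overestimate.

Nor can you treat 55 to 60% as a conversion rate. Cell loss during thawing and aggregation could leave a respectable final percentage but few usable cells per vial. I would expect some C-peptide+/NKX6.1+ cells, but I am quite sure this profile cannot support a number reliable enough to size an order.

Tell the company that the yield is not yet established, and hold off on the 200 vials. First put thawed vials from all three pilots through their exact induction, alongside progenitors made by that protocol's own early stages, so that a poor result can be traced to the cells or the induction. Then base the forecast on the measured range of C-peptide+/NKX6.1+ cells recovered per vial.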